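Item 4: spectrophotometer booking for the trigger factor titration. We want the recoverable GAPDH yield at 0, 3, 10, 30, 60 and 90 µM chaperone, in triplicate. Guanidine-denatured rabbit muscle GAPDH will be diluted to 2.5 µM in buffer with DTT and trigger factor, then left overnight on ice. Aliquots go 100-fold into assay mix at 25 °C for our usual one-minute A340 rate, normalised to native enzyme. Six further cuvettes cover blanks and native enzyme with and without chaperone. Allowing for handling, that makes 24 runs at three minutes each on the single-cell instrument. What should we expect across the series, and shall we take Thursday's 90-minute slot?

Twenty-four runs at three minutes take 72 minutes, which fits the slot provided each sample needs only one reading.

That reading measures NADH change from GAPDH tetramers active during that minute. Recoverable yield also includes protein that can become active once the chaperone releases it. The two agree only if release, folding and assembly have finished before the measurement.

Does a night on ice ensure that? With little trigger factor, it may. At 30 to 90 µM, however, the chaperone is in 12- to 36-fold excess, and repeated rebinding in the cold can hold intermediates soluble but inactive. The assay dilution then lowers trigger factor to 0.9 µM or less and warms the sample, favouring release just as measurement begins. Folding and tetramer assembly at about 25 nM GAPDH are unlikely to finish in a minute.

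I would therefore expect immediate activity to rise at low or moderate chaperone concentrations as aggregation is prevented, then possibly fall at the top. That fall could look like lost yield when it is only delayed recovery. Even a straight trace would offer little reassurance, since slow reactivation barely bends a one-minute line.

Would the controls expose this? The blanks cover background drift, and native enzyme with chaperone covers direct interference with catalysis. Neither contains bound folding intermediates, and triplicates would simply reproduce the bias.

Take Thursday's slot, but use it for a recovery time course on the 0, 10 and 90 µM samples. Dilute them 100-fold at 25 °C into assay mix lacking substrate, then start one-minute assays on portions at roughly 0, 15, 35 and 70 minutes. Treat native enzyme identically to reveal any decay at that dilution. Those sixteen staggered runs fit the booking.

If activity is flat relative to native enzyme, run the full series as drafted. If it climbs, incubate all diluted samples off the instrument until the plateau before reading them, extending the time course first if it is still rising at 70 minutes.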